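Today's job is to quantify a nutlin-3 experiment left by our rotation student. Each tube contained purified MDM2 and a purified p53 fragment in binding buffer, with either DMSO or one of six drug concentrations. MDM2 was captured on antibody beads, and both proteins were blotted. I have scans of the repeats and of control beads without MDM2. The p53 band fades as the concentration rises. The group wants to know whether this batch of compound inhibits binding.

I should plot the usual dose response against DMSO and read the loss of p53 as inhibition of binding. For each tube, I will subtract the p53 signal on control beads, divide by captured MDM2, and express that ratio as a percentage of the DMSO value. If the concentrations span both plateaus, I can fit an apparent IC50 for these assay conditions.

I would need a larger design if the proteins came from cells responding to a signal that separates them. EGF, for instance, can strip calmodulin from overexpressed KSR1, and the antagonist CGS9343B prevents this while sparing resting binding. Treated cells then yield extra complex, which only makes sense once the effect of EGF alone is known.

These tubes contain two purified proteins in buffer. They have no stimulus or signaling machinery, so the compound has no triggered release to interrupt, and DMSO is the right baseline. After checking that solvent levels match and the bands are unsaturated, I will write up the curve as it stands.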